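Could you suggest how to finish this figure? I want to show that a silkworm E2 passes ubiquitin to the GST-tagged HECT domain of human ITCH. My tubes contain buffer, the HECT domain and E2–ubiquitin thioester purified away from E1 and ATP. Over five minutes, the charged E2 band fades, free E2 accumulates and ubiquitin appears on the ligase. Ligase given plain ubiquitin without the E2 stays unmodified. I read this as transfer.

Your reading is right. A clean lane without E2 can mislead when E1, ATP and free ubiquitin are all present, because a truncated HECT ligase may then make chains in response to an E2 that carries nothing. In your reaction, all the activated ubiquitin starts on the E2, and nothing can activate more. Whatever becomes attached to ITCH came from that thioester, so you can finish this as an ordinary discharge experiment.

1. Take samples at zero and at several points across the five minutes, stopping each in nonreducing SDS buffer.

2. Run charged E2 alone over the same period to show how much is lost by hydrolysis, and keep your existing ligase control.

3. Reduce half of each sample. Ubiquitin held on the ligase as a thioester will come off, whereas ubiquitin that has moved on to lysines will stay.

4. Repeat independently, and plot the loss of charged E2 beside the gain of modified ligase.

Then state that the silkworm E2 transfers ubiquitin to the ITCH HECT domain in vitro.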